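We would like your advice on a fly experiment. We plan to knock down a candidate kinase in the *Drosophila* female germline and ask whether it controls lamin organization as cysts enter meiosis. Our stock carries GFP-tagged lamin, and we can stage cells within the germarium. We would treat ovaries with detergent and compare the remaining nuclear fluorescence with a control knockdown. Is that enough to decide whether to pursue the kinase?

Pair the extraction with rim-to-interior lamin measurements in unextracted ovaries. In *C. elegans* gonads expressing GFP-lamin, certain partial phosphorylation mutants release lamin to detergent normally, yet that ratio fails to drop as it should at meiotic entry. Whether the ratio catches extra defects in flies is an open question, which is why you should use both assays.

Acquire single confocal sections of mitotic germ cells and early meiotic cells in each germarium. Have someone conceal the genotypes, subtract background, and divide rim by interior intensity for every nucleus. For each female, divide the mean meiotic ratio by the mean mitotic ratio.

Look first at whether your controls show a drop at all, since you can only score its loss if they do. Then compare knockdown and control directly, with females as replicates, collecting more if the estimate is imprecise. Work out detergent conditions on control ovaries, and use extraction to help gauge the extent of any defect.

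Pursue the kinase if either assay shows a reproducible difference from the control.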